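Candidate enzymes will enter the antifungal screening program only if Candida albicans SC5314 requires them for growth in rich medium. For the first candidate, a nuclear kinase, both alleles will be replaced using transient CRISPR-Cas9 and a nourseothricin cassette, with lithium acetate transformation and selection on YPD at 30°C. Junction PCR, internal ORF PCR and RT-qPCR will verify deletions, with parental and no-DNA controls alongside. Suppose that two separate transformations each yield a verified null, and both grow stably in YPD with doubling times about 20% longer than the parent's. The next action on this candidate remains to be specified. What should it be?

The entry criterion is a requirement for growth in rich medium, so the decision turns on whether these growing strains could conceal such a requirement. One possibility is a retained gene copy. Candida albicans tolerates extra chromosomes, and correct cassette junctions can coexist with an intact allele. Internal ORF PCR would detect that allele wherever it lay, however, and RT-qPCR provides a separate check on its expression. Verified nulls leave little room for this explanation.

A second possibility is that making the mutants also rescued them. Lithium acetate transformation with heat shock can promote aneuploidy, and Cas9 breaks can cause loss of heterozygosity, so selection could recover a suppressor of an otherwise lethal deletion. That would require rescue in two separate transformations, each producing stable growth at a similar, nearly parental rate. How much of a coincidence that would be cannot be calculated from these facts. It takes experimental data, which on this point are sparse: separately made nulls can all carry chromosome-scale loss of heterozygosity and retain the same haplotype around the target. Selection for survivors is a possible, unproven cause. SC5314 is heterozygous and both transformations impose the same editing and selection, so two stable, matching strains could share such a change while passing every planned test.

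The candidate should therefore stay undecided while both nulls are sequenced alongside their immediate parent and a single-allele deletion as an editing control. Allele fractions moving from one half to zero or one will reveal the loss even where read depth is normal. Nulls with otherwise parental genomes would justify exclusion. Large tracts in both would show only that the kinase is dispensable in that altered background, leaving the parent's requirement open.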